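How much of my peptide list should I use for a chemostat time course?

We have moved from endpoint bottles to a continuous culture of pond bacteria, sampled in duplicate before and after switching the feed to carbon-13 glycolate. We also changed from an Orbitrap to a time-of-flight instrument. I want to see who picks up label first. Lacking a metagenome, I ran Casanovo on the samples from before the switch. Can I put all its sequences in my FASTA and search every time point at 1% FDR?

Best answer: Cut the list to scores above 0.99 before you search. On either instrument, gaps in fragmentation produce predictions with the right mass and a few wrong residues. They were tailored to your spectra, so they can outrank the real peptide and sail through FDR control. An early consumer then loses its evidence, and throwing out the bad hit won't return it.

Search the pooled list with cleavage off at 1% FDR, then run MetaProSIP. Heavily labeled late samples should be measured mixed equally with unlabeled peptides.

The value 0.99 has a narrow evidence base, so retune it for your instrument. Run fresh searches at, say, 0.95, 0.98 and 0.995 as well. Keep whichever gives the most labeled peptides that recur in at least two samples and match proteins from believable pond organisms, and use that database throughout the series.

Don't just filter your first results by score. That can only show losses, whereas the benefit comes from spectra moving to the correct sequence once its rival is gone.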